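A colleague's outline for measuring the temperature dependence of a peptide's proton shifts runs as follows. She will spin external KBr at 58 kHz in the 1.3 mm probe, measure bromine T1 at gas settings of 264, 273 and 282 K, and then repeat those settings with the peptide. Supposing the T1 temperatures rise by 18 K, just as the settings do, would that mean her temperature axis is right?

That match would not validate the axis. In such a probe at 700 MHz, T1 can follow the settings yet span half again as much as the ⁷⁹Br shift thermometer, with readings about 10 K apart. Labs get differing results, so she should measure both herself, anchoring the shift independently of T1 and comparing absolute temperatures and spans separately. If they conflict, she should recheck referencing and fits, then run neat methanol under matching conditions and provisionally adopt the span it supports, reporting the conflict. If no two agree, she should report slopes on every scale.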